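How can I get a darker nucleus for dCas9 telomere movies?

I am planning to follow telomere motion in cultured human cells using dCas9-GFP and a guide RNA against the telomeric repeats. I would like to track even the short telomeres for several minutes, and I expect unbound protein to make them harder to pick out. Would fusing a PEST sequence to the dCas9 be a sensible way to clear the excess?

Try a weaker promoter first. In budding yeast, N-terminally tagged GFP-LacI with the CLN2 PEST degron makes LacO spots about 15 times fainter than weakly expressed stable protein does, at similarly low background. That may or may not carry over to dCas9 in human cells. To find out, image both versions in a few independent lines, holding the guide, tag position and settings constant. Compare telomere brightness between nuclei with equally low background. Either construct will do if they tie, but start with weakly expressed, degron-free dCas9-GFP.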